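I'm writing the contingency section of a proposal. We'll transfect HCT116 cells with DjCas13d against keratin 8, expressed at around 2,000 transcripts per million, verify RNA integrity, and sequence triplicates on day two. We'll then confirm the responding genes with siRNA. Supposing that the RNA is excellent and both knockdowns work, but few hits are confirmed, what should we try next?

In that event, revisit what "excellent" had excluded. You would have ruled out a broad kind of harm by looking for one particular outcome, and harm that stops short of that outcome stays invisible. T cell receptors can seem to ignore normal tissue when judged by the cytokine TNFα, although a degranulation marker shows that they recognise it. Cytokine production probably just needs a stronger stimulus.

For you, the unseen activity would be target-activated Cas13d cutting other RNAs, and the demanding outcome would be visibly broken rRNA. The extra hits could be nuclease effects, and blaming the siRNA would leave you with an inflated account of keratin biology.

Make hfCas13d the next step, or better, the first. High-fidelity variants behave differently on a transcript this abundant: DjCas13d can dysregulate hundreds of genes beneath a normal RNA trace, while hfCas13d tends to give similar depletion and far fewer changes. Don't count on using less DjCas13d, since distortion can accompany even modest knockdown. Keep the spacer, and try other guides if depletion is inadequate. Reports from other labs are mixed, so compare the enzymes at similar knockdown, each against its own non-targeting control. If this explanation is right, the unconfirmed hits should mostly disappear with hfCas13d.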